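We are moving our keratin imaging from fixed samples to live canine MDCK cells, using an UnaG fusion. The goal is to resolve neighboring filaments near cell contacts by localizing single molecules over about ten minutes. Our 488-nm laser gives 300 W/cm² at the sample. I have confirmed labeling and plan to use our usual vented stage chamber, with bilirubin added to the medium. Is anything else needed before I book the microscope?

The vented chamber stands out, because it keeps your medium saturated with air. That sounds helpful for living cells and a label that blinks by photo-oxidation. In practice, UnaG then turns off around five times faster, many molecules escape detection, and sustained illumination can stop intracellular movement.

Deplete the oxygen enzymatically. Start with phenol-red-free, high-glucose DMEM, including 2% w/v glucose and 75 mM HEPES, pH 8, to resist acidification. At the last moment, mix in glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM). Record in plenty of this medium at your planned intensity, then swap back to growth medium. Blinking should last through your movie with more photons per event. Thin out overlapping spots by reducing bilirubin, since letting air in sacrifices photons.

The mixture is also protective, allowing hours of survival after up to 15 minutes of such light. That has not been established for MDCK cells, so monitor lit and unlit cells for several hours for movement, shape and viability staining. Confirm the photon gain using an enzyme-free dish.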